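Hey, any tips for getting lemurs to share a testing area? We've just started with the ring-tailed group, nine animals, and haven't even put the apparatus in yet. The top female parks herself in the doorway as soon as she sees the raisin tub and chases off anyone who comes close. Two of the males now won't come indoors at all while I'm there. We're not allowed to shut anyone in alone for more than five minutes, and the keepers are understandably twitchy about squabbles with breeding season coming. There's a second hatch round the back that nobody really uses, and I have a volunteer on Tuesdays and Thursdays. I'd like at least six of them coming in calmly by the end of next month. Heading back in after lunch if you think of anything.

Give the top female her own spot where staying put pays better than guarding the door. You'll get further feeding them apart than asking her to share.

1. This afternoon, leave the tub outside and use a closed pouch. Reward her on a perch well away from the doorway, every few seconds at first, and keep it to five or ten minutes.
2. Pay her whenever another lemur approaches and she stays put, so their arrival becomes good news. If she chases, pause and let her settle before paying again.
3. Ask the keepers to open the back hatch, since she can't guard both and the others need an escape route.
4. On Tuesdays and Thursdays, have your volunteer keep her stationed while you work at the back, ideally out of her sight.
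5. Feed the two males wherever they're comfortable outside, edging towards that hatch over several days.
6. Add the apparatus once six enter calmly for three sessions, and only then practise closing doors for a few seconds.

Halve the raisins to stretch the ration, and agree a stopping rule with the keepers, such as any contact aggression. If she's still guarding in two weeks, ask about giving her a foraging task with a companion in an adjoining area while the others work.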